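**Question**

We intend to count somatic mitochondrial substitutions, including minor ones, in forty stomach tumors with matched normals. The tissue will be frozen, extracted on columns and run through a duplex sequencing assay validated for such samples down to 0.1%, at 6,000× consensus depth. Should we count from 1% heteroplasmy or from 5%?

**Model answer**

Searching many sites for scarce events lets small error rates accumulate, much as occasional misjudged droppings make wildlife surveys report animals in vacant plots. In ordinary bulk tumor genomes, this can fill the 1–5% range with T>G-rich artifacts despite depth and filtering, hence the usual 5% default.

Such inflation requires errors that reach the cutoff. Duplex sequencing accepts a base only when both tagged strands of one original molecule agree, which is far stricter than finding reads in both directions. This assay's own limit is tenfold below 1%, and a 1% call represents about sixty separately confirmed molecules. Count from 1%, since 5% would needlessly discard the minor variants we want.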